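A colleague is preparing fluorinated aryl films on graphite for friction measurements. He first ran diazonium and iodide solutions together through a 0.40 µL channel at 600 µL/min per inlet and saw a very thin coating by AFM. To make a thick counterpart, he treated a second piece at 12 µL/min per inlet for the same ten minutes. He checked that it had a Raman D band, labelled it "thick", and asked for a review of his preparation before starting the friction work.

Most people would turn the pumps down just as he did, expecting more contact time to deposit more material. Yet both pieces may carry about one layer. Radical generation releases iodine, and the likely effect of a long residence is that this iodine intercepts the radicals before they graft. Extrapolating from fast flow can overstate thickness two- to threefold. His D band cannot support the label, because it signals attachment to graphite and says little about layers added on top.

He should first measure the second piece by AFM, scratching to the substrate where there are no natural holes. The scan must resolve a 1 nm step, and both pieces must be read at the same distance along and across the channel. Films run thinner toward the iodide stream.

The main repair is to locate the best flow between his two settings. Volume divided by total flow puts them at 0.02 and 1 second of residence. A sensible centre is 0.2 seconds, which is 60 µL/min per inlet. He should run that, along with 25 and 150, for ten minutes each. Support for this centre is limited to one channel design, and concentration can move it, so he needs points on both sides of his own maximum. Failing that, he should use whichever measured flow did best.

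Next he should profile the films lengthwise. A crest followed by thinning toward the outlet would be consistent with radical scavenging, although it would not prove it, and would warn against further slowing.

He can then make both friction samples at the chosen flow, varying only duration. About a minute gives a thin film, while reaching roughly 3 nm may take a couple of hours. If exposed graphite would spoil the friction readings, his slow setting remains useful, because running it for about an hour favours dense, continuous coverage.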